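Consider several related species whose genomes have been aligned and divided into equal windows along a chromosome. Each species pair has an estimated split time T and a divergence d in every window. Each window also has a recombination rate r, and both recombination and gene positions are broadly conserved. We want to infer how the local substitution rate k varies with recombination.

Differences arise in the ancestor and then along two lineages, so d ≈ π + 2Tk, where π is ancestral diversity. Hence

Cov(d, r) ≈ Cov(π, r) + 2T·Cov(k, r).

If the ancestral term is similar across splits, plotting covariance against T gives a slope of 2·Cov(k, r).

Now let a fraction p of windows lie at the ends, with means exceeding the interior's by Δk and Δr. Then

Cov(k, r) = (1 − p)·Cov_interior(k, r) + p·Cov_ends(k, r) + p(1 − p)·Δk·Δr.

When ends recombine heavily, even a small positive Δk can make the last term outweigh a negative first term. Removing the ends then reverses the slope.

Therefore, confirm that the rapid divergence is terminal, and estimate the slope separately for the whole chromosome and its middle half. Report both. An interior covariance that is negative and falls with T implies slower substitution at higher recombination. More efficient purifying selection would produce this, although mutation rate variation could too.

The algebra only permits a reversal, and empirical support is mixed. Test each chromosome across several cutoffs.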